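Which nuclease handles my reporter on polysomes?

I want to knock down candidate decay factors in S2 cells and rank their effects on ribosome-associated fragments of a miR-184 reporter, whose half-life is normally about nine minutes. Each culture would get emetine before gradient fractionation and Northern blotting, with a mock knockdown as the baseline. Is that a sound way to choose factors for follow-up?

Your baseline may be too faint to rank against. Emetine alone barely reveals such a reporter's fragments in S2 cells, while briefly stopping transcription first brings them out. Try nine minutes of actinomycin D (5 µg/mL), about one half-life, then ten with emetine (100 µg/mL). These won't be steady-state amounts, and how much forms during emetine is unclear, so treat hits as leads. Establish the signal in mock cells using separate 5′ and 3′ probes and a mutated-site control, then apply that schedule to every knockdown.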